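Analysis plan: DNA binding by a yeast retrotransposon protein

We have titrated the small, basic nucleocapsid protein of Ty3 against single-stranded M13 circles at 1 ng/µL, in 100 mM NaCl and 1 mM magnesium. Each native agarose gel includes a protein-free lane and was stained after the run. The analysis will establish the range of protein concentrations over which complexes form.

A long single strand is a loose coil, and a bridging protein can shrink it enough to run faster despite the added mass. We will therefore score both sides of free DNA. A faster band will count as binding with compaction, and a slower one as probable coating. Smears and well signal will be recorded separately as aggregation, which high concentration, excess protein, low salt or magnesium, and linear strands encourage. Because this expectation comes mainly from HIV-1 NCp7, we will check it for Ty3 by diluting both partners together, which should favour the fast band.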